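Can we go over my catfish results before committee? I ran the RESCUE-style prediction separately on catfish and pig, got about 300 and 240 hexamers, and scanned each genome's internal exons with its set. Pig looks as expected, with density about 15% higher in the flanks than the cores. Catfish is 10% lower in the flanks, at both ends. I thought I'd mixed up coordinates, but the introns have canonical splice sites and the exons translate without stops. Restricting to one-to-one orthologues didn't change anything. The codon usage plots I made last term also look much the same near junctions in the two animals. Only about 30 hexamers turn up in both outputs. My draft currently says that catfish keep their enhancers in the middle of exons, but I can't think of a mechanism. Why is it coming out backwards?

My best bet is that your catfish hexamers mostly aren't enhancers. Species and motif set are confounded, 30 shared hexamers isn't far above the 18 expected by chance, and similar codon trends suggest that the exons are alike.

Check base composition first. Real sets are usually A-rich, but fish predictions can come out C-rich and A-poor, favouring codons avoided near junctions. Then rank-correlate each amino acid's enrichment in the hexamers with its frequency slope moving into catfish exons. A sound set should correlate negatively.

Scan each genome with the other's set, and both with the shared hexamers and the human RESCUE-ESE list, after the same slope check. If the dip follows the catfish set, report those motifs separately, as some could be real. Audit that prediction for a reversed exon versus intron or weak versus strong comparison, then for unsuitable splice site scoring or GC bias. Rerun with catfish-trained site scores and composition-matched backgrounds.

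Only if catfish dips with every set would I consider biology, after matching exon lengths and excluding splice site bases. For committee, drop the claim about exon middles and show the swap.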